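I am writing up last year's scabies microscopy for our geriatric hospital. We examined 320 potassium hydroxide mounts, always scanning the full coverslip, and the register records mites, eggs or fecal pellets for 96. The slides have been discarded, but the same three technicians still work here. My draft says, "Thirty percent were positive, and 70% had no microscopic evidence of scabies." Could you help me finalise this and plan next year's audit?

Scrapings from infested skin often contain severed mite parts or hatched shells without a single whole mite or egg. Your register has nowhere to put these, so I would proceed as follows.

1. Ask each technician what they entered on seeing only a leg or an empty half shell. If all reliably counted such findings, keep your figure.
2. Otherwise, write: "Mites, eggs or fecal pellets were recorded in 30%, a lower bound on microscopically confirmable scabies. The remaining 70% had none of these three recorded. Fragments were not recorded separately."
3. Do not scale the number up. Perhaps as many as a third of positives can be overlooked, but support for that figure is slim.
4. Next year, use an illustrated bench guide and log five findings: mites, complete eggs, pellet piles, mite fragments (mouthparts, body pieces, legs) and shell fragments (split shells, halves, slivers, scraps). Require two experienced readers to agree on pellets alone, and have slivers and scraps checked before disposal.
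5. Present positivity both including and excluding fragments, so you learn what they add in your hospital.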